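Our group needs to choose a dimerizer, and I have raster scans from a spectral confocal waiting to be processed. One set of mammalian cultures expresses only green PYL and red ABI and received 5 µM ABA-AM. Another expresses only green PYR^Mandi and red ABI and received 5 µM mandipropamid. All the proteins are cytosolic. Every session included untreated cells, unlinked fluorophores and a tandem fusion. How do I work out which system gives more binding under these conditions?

These data arise as fluorescent molecules diffuse through the scanning focus. Each color fluctuates, and proteins traveling in one complex make the two colors fluctuate together. Cross-correlation therefore reports binding.

Selectivity becomes a concern when PYR^Mandi is exposed to micromolar ABA-AM, as happens when both receptors share a cell. The engineered receptor then binds ABI weakly, even with PYL present. Your cultures each contain one receptor and received only its own ligand, so that cannot occur. Use the 5 µM data as they stand.

1. Separate the two colors spectrally and select cytosolic regions without bright aggregates or obvious movement.
2. Keep cells whose green and red intensities are within threefold of each other, applying the same rule to both systems.
3. Compute the two autocorrelations and the cross-correlation, and fit a diffusion model to obtain the amplitudes Gg, Gr and Ggr.
4. Retain weak cross-correlations that give meaningful fit parameters. Enter zero where noise prevents a meaningful fit.
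5. Calculate Q = max(Ggr/Gg, Ggr/Gr) for every cell.
6. Convert this to binding efficiency with E = (Q − Q_unlinked)/(Q_tandem − Q_unlinked), using controls from the same day. The unlinked sample sets the baseline, and the tandem shows what complete linkage looks like on your instrument.
7. Compare treated with untreated cells for each system, then compare the induced increases between systems. Show individual cells, but estimate uncertainty across independent experiments.

The two efficiencies need not match, and a difference does not signal a fault. Report the system with the larger increase as giving more induced binding at this dose and these expression levels, provided the gap exceeds your uncertainty. You need no additional selectivity titration to answer that question.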